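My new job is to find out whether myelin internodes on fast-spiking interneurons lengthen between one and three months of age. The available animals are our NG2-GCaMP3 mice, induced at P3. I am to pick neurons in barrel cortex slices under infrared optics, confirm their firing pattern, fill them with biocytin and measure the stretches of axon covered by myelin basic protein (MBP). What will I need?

These mice give me a moment's pause. In a line like ours, glia picked by their live fluorescence lack MBP even when they are CC1+/NG2− and electrically linear, so they can't be taken for myelinating cells. But I will be choosing neurons under infrared light and seeing the myelin directly with an antibody. The reporter plays no part in deciding which sheaths I measure, and a sheath counts whether or not its parent cell glows.

That leaves the ordinary requirements. I need long, well-filled axons, antibody penetration to the depth of each axon, and confocal stacks fine enough to show MBP surrounding the fill. I'll trace each internode in three dimensions and leave out any that run off the cut surface, since their full lengths are unknown. I'll code the files so that I am blind to age, and account for internodes coming from the same cell and mouse.

I see no reason to change lines or stage any oligodendrocytes. I'll book the rig and follow the plan as given.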